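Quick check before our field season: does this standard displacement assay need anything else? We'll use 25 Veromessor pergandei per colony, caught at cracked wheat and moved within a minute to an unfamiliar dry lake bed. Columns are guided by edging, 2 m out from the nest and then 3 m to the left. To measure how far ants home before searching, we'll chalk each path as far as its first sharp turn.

Your edging puts a corner into the route. Equating a turn with search works when there is no other reason to turn, but a traveller retracing an angled path has one. Your chalk line could end where the ant starts on the 2 m section, so you'd understate homing and have no record with which to correct it.

Keep chalking for five minutes. Even on unmarked, unknown ground, this species can turn from the outer leg's bearing onto the inner one's, and scatter only after a second turn. The switch can come just 40–80% of the way along your 3 m leg, so its position won't identify it.

Survey both inbound bearings, and run a Rayleigh test on headings after the first turn. If they're directed, check whether their 95% confidence interval takes in the inner leg, then repeat for the next segment. Wherever you lack those headings, report a reorientation and leave its purpose open.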